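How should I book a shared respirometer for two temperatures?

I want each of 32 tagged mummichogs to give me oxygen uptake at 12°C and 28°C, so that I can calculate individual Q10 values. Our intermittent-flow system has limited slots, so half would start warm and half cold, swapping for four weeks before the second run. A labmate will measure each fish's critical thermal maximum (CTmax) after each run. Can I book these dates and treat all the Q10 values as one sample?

I would hold off. Mummichogs acclimated and tested warm first have a lower metabolic rate after a month in the cold than cold-first fish, with no detectable difference in the warm. Their Q10 comes out higher, and swapping halves cannot cancel a shift at only one temperature. Some apparent individuality would be your booking calendar. Your labmate faces a worse distortion, with cold CTmax about 1°C higher.

Whether this reflects sluggish cold acclimation or an aftereffect of the heat trial, the check is the same. Keep about 15 fish cold while 15 matched fish get warm acclimation, a CTmax trial and four cold weeks. Run both groups cold on the same days, and put a confidence interval on the difference in mass-adjusted oxygen uptake.

Book your original dates only if that interval rules out a difference that would matter for Q10. Otherwise, a common order is a reasonable bet: book every fish for a cold run after about eight cold weeks and a warm run four weeks later, with constant-temperature controls to reveal drift or retesting effects.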